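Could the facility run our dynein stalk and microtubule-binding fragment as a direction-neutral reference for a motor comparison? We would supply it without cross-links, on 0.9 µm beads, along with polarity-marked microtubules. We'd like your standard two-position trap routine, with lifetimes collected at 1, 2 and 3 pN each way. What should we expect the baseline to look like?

That routine reaches each force in a sudden leap and starts the clock afterwards. The lifetimes represent steady loading only if the leap leaves the attachment as it was. Otherwise, two assays at the very same force can give different answers.

Your fragment is sensitive to this. Expect faster release forward than backward, even though it breaks at about 1.2 pN in either direction when pulled slowly. The forward rate is the one that shifts, possibly because the loading spike changes how the bond gives way. You might reject a good reference as inherently directional, or subtract its bias from motors that don't share it.

We suggest booking slow ramps for both the reference and the motors, since asymmetry after jumps can't be assigned to a protein without them. For the fragment, we would hold the trap at 0.025 pN/nm and move the stage at 225 nm/s, scoring only attachments that begin at zero force. Please also send complete dynein motor domain. Without nucleotide it should give roughly 1.6 pN forward and 2.7 pN backward, confirming that our ramps can detect a directional difference.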